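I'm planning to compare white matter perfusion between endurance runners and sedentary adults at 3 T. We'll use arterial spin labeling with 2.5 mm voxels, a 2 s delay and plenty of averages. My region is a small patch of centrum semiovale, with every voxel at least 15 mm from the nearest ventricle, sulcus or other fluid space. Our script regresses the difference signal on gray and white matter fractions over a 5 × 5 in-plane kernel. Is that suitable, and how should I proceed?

Yes, use the script as it stands. A gray and white matter model runs into trouble when its kernel includes cerebrospinal fluid (CSF), because signal in that space gets attributed to tissue. That is why work on the cortex or choroid plexus should include a CSF term.

Your kernel is 12.5 mm across, so even its corners lie less than 9 mm from the center. With the nearest fluid 15 mm away, the whole kernel holds essentially none. A third regressor would be a column of near zeros, with an unstable coefficient and nothing to account for.

Register the two tissue maps to the perfusion images and average your control-minus-label pairs. In each kernel, solve ΔM = pGM·mGM + pWM·mWM by least squares, where p is a volume fraction and m is that tissue's signal. Convert mWM to perfusion with your usual calibration and white matter constants. Keep the generous averaging, since white matter signal is weak. Take one regional mean per person and compare the runners with the sedentary group.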